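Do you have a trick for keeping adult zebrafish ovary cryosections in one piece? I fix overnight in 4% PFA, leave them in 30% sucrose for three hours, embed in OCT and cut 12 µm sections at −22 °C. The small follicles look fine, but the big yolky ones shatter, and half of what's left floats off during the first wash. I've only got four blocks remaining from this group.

My best bet is incomplete infiltration, since three hours in sucrose is short for large yolky follicles. Cutting cold makes the yolk more brittle still, and fractured sections lift easily.

For your four blocks, experiment on just one:

1. Equilibrate it for 30 minutes at −16 to −18 °C. Cut slowly with a fresh blade at 16 to 20 µm. If briefly warming the face with a gloved thumb improves the next section, temperature is contributing.
2. Collect on fresh charged slides, such as Superfrost Plus Gold, and dry for one to two hours at room temperature.
3. Postfix in 4% PFA for ten minutes if your stain tolerates it. Wash slides flat, pipetting beside the tissue.
4. Inspect before and after washing. Cracks beforehand implicate cutting or infiltration, while intact sections lifting means poor adhesion.

If the yolk still shatters, use cryosection transfer tape. As a last resort, thaw one block in 30% sucrose, infiltrate overnight and re-embed, accepting some loss of morphology.

For future ovaries, use 15% sucrose until they sink, 30% overnight at 4 °C, then equal parts 30% sucrose and OCT for several hours. Blot, embed in fresh OCT and freeze in dry ice-cooled isopentane. Embed a spare ovary too, so you can tune the cryostat on something expendable.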